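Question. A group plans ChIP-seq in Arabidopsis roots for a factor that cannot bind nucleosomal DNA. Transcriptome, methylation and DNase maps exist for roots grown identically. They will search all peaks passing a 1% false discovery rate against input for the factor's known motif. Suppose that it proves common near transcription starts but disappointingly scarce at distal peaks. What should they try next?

Model answer. The comparison assumes that two groups passing the same threshold are equally trustworthy. Significance over background does not establish that. Unconfirmable calls can concentrate in one group and dilute whatever marks the real ones.

Here the distal group may be diluted, inviting a mistaken story about recruitment through another protein. In mammalian ChIP-seq, inaccessible regions can supply a quarter or more of the peaks, predominantly distal ones, and limited testing suggests that most are not bound. Since the cause is unknown, the same pattern in plants is something to check.

The group should retain only peaks whose strongest 250 bp overlaps a root DNase-sensitive region, then repeat the promoter and distal searches separately. If the suspicion is right, motif frequency should rise in the distal set and be low among the discards. They should also test 10 to 15 random regions each from retained peaks, discards and open regions lacking peaks, by qPCR in two independent ChIPs. They should adopt the filtered list if retained peaks alone commonly show at least twofold enrichment.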